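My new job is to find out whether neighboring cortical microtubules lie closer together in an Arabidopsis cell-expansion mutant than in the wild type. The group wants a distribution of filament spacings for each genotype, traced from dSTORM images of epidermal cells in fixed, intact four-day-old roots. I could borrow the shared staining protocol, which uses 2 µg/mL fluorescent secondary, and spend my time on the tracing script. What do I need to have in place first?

Each point in a dSTORM image is only as precise as its photon count and background allow. My spacings inherit that precision, since two blurred neighbors get traced as one filament. In whole Arabidopsis roots, too much fluorescent secondary raises background and degrades localization. Practical experience, though no side-by-side test, says that 1-10 µg/mL can leave no clear filaments to trace. So staining comes before the script.

I'll hold the primary at 1.0 µg/mL and start the secondary near 0.04 µg/mL, with illumination just below the critical angle. I shouldn't go lower for its own sake, because the experience there is that filaments become incomplete, and missed stretches would inflate my spacings. At about 40 nm estimated resolution, I'll count anything closer as unresolved.

Since findings on concentration vary among labs, my first batch will have matched wild-type roots at 0.04, 0.1 and the shared 2 µg/mL. I expect the dilute end to be best. I'll take the most precise condition that keeps filaments continuous and stain both genotypes with it.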